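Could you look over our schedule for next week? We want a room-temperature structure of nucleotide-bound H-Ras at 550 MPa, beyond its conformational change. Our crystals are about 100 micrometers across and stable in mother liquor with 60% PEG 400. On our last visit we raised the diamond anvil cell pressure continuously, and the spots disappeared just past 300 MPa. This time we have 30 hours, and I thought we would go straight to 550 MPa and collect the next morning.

Spend the night near 200 MPa, holding a fresh crystal there for 12–16 hours before going higher. Driving straight through the transition probably creates mixed conformers that wreck the lattice, and you cannot rely on recovery at 550 MPa. Keep the crystal even if its spots fade somewhat during the hold. Next morning, verify the pressure, step up to your target, and collect when the pressure and unit cell are steady. The minimum wait is not established, so book the whole night and try shorter holds only on spares.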